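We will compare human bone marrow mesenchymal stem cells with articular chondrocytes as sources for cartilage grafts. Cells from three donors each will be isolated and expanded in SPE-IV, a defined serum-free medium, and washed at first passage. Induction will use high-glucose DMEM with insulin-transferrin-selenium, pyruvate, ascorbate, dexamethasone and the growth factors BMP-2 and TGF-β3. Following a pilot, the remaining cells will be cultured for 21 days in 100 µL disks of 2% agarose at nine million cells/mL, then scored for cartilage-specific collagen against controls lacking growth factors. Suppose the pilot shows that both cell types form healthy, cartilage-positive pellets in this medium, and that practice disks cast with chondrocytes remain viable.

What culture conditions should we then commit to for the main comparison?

The pilot shows that both cell types differentiate as pellets and that chondrocytes tolerate agarose. Does it follow that stem cells will tolerate agarose? Besides holding cells in place, the gel isolates them and offers nothing for integrins to bind. At nine million cells per millilitre, each cell has about 110,000 cubic micrometres, putting neighbours roughly 48 micrometres apart, or around three cell diameters. Most will touch nothing but agarose, whereas pellet cells have immediate contacts and shared matrix.

Would the medium compensate? Being serum-free, it supplies no fibronectin or vitronectin, and washing removes soluble attachment proteins left from expansion. Chondrocytes naturally live rounded and alone, and quickly rebuild their surrounding matrix. Marrow stem cells depend more on attachment and may undergo apoptosis before making their own. They can form cartilage in agarose, but with no serum at any stage I would not assume survival. Low collagen could then reflect early death, and controls lacking growth factors would not distinguish that from poor differentiation.

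Could warm agarose or disk thickness be the greater problem? The viable chondrocyte disks argue against damaging casting temperatures, and glucose diffuses through a millimetre or two of gel within about an hour, so neither worries me much. BMP-2 can also promote hypertrophy, which matters for eventual grafts, but it does not prevent comparing cartilage collagen at day 21.

How would I supply attachment? Serum would bring undefined growth factors into the negative controls. An integrin-binding peptide coupled to the agarose avoids that and adds no collagen to the readout. It may affect differentiation somewhat, so every group needs the same gel.

I see stem cell death in plain agarose as a real risk, though far from certain. I would keep the induction medium, density and 21 days, but use 2% agarose carrying an adhesion peptide for both cell types and their controls. Before committing the remaining cells, I would confirm by live/dead staining that stem cells survive a week in those disks.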